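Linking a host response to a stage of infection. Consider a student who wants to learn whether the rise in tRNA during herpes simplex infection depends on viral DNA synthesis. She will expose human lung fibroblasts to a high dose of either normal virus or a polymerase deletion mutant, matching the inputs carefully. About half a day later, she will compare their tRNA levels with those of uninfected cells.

Her only nonreplicating virus is one that lacks the polymerase. Equal inputs will not give equal expression: with few templates and inactive late promoters, this mutant yields around a twentieth of the normal viral RNA. It also fails to induce tRNA, probably through that shortage of expression.

The tempting inference is that induction needs DNA synthesis, and it is wrong. HSV-1 without ICP4, a transcriptional regulator, is also unable to replicate, but it makes a few times more RNA than the polymerase mutant and gives approximately normal induction.

A sound design therefore includes both mutants. For each infection, genome qPCR establishes whether replication occurred, and viral reads divided by spike-in reads provide a common scale for expression. Precursor tRNAs are counted apart from the less responsive mature pool.

The possible outcomes carry unequal weight. Induction without replication disproves a strict requirement. Its absence cannot prove one, because the ICP4 mutant also falls short in total RNA and in early and late proteins.

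The student should add the second mutant and, if it induces while genome counts stay flat, conclude that DNA synthesis is dispensable.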